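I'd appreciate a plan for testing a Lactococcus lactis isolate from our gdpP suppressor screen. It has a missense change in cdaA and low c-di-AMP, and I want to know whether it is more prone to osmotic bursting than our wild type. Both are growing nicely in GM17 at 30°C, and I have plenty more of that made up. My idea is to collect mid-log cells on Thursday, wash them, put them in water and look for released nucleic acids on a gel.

Use your GM17 for starters only. Mutant cells harvested from it can hold together in water, so you could miss a real defect. Heart infusion and added salt can do the same, probably by altering the turgor that cells bring to the shock.

On Thursday, inoculate both strains at 1:100 into broth containing, per liter, 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4, without NaCl. As rescue controls, grow extra mutant tubes with 0.05, 0.1, 0.15 and 0.2 M NaCl. Should the mutant require salt, give both strains the least that supports it.

At OD600 0.5, pellet 1.5 mL. Wash with 0.1 M potassium phosphate, pH 6.5, containing 10 mM MgSO4, then with tenth-strength buffer. Suspend in 100 µL water, spin within a minute at 17,000 × g for 3 minutes, and run 20 µL.

Look for heavier bands from the unsalted mutant that fade with salted growth. The supporting evidence is limited and qualitative, so include a GM17-grown pair to check your own allele.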